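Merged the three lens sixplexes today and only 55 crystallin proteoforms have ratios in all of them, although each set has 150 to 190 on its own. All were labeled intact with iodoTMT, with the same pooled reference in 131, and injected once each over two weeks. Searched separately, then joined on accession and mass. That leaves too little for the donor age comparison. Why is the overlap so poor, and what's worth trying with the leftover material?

My best bet is that single data-dependent injections sampled different proteoforms, with the mass join exaggerating the loss. Check the join first, because that costs no sample.

Deconvolution often misassigns the monoisotopic mass by 1 or 2 Da, and separate searches can give one crystallin different accessions. Search everything together, then match on sequence endpoints, aligned retention time and mass within 10 to 15 ppm, allowing isotope errors. Inspect those matches, since deamidation adds 0.984 Da and matters for age. Where you can't distinguish the two, report a combined group.

Next, look for twenty missing proteoforms in the raw MS1 data. If they are present but unselected, you need targeting. If they were fragmented but lack ratios, check for weak 131 signal and increase injection time. If all the reporters are weak, check collision energy, since intact proteoforms need much more to release reporters than to give sequence ions. If the precursors are absent or shifted, look for storage oxidation (+16 Da), incomplete labeling (329 Da steps) or declining LC performance.

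Use the leftovers for two or three injections per set, interleaved in one block, with a shared, scheduled inclusion list and one charge state per proteoform. If reporters were limiting, pair each identification scan with an HCD scan near 80% normalized energy. Fractionate only if targets remain too weak, or digest an aliquot for site-level comparisons if material is short.

You can also analyze proteoforms found in two sets, with set as a model term and no imputation, provided donor ages are spread across sets.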